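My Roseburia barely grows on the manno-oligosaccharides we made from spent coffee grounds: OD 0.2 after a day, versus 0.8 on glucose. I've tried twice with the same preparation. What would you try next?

I'd next grow it on glucose with and without your preparation, because my first suspicion is that the preparation is inhibitory. Coffee grounds can carry over phenolics and melanoidins, and heat or acid treatment adds furfural, HMF and salts. In the same run, include no sugar, the preparation alone at 0.1, 0.25 and 0.5%, and commercial beta-manno-oligosaccharides at 0.5%. Read at 24, 48 and 72 hours against matching uninoculated blanks, since colour alone could explain some of that 0.2.

If the preparation suppresses growth on glucose, first check the medium's pH and that your stock was anaerobic. Then clean it up with C18 solid-phase extraction or PVPP, and desalt if you neutralised an acid hydrolysate. Activated charcoal also works, but it binds oligosaccharides, so measure sugar recovery.

If glucose growth is unaffected and the commercial material works, you probably have less usable sugar than you think. Dosing by dry weight counts salts, coloured material and arabinogalactan too. Measure total carbohydrate by phenol-sulfuric assay against mannose, and run TLC beside mannose, mannobiose and mannotriose. Material stuck at the origin suggests more endo-mannanase digestion is needed, while mostly monosaccharide means the hydrolysis went too far. If the profile looks good, simply redose to 0.5% carbohydrate.

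If the commercial material fails too, look at the strain. Roseburia intestinalis is a well-established mannan user, but the ability varies across the genus, so check the genome for a mannan utilisation locus and try R. intestinalis L1-82 as a positive control. Growth that only appears after two or three days suggests slow adaptation, in which case subculture once on the substrate before testing. Keep about 30 mM acetate in the medium, as Roseburia generally grows better with it. If the locus is there but growth stays poor, try a second basal medium before calling it a non-user. A medium that supports growth on glucose can still hide oligosaccharide use, though that may not apply to Roseburia.

Save the supernatants from the start and end. Disappearing TLC spots or extra butyrate over the no-sugar control will show use even when OD is unconvincing.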